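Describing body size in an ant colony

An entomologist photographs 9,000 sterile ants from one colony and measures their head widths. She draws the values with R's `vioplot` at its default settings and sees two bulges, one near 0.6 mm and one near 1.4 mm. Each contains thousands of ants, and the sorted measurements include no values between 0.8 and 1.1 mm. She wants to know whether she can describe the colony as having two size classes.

She can. A default violin misleads when its smoothing merges overlapping groups, roughly two and a half within-group standard deviations apart, into one bulge. That can happen even in huge samples, so a lone bulge needs checking before anyone writes "unimodal". Here nothing has been merged. The plot shows both groups, and the empty interval in the raw measurements confirms that the division is real. She should keep the figure, split the ants at the gap, and report the count, median and spread of each class.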